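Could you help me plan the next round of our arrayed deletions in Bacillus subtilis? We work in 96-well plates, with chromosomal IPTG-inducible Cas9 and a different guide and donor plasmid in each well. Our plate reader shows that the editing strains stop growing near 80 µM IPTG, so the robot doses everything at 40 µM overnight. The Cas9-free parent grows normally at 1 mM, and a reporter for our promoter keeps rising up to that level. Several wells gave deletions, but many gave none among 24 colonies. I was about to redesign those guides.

Before redesigning them, give the same strains a short, much stronger induction. Your plate reader found the dose at which cells cannot keep growing while making Cas9 continuously. They may survive several times that dose for one generation and recover once IPTG is gone. Your parent tolerates the inducer and your promoter has capacity to spare, so weaker guides may simply have been short of Cas9.

1. Pick one successful well and a few negative ones for a pilot. Measure their uninduced doubling time in your plates.
2. Grow them from stocks that have never been induced, with selection and without IPTG.
3. Wash them into fresh medium, omitting any antibiotic whose marker is removed by repair.
4. Induce for one doubling time at 200, 400 and 800 µM. The middle dose is five times your arresting level, and all three are within the parent's tolerance. Use a timer, because the induced cells may not actually double. Include uninduced and overnight 40 µM controls.
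5. Wash out the IPTG, spread dilutions on inducer-free agar, and allow time for slow colonies to appear.
6. Count colonies to measure survival. If repair removes a marker, patch for its loss. Confirm deletions by PCR from outside the homology arms and by sequencing.
7. Program the robot with the dose that gives the best confirmed frequency while leaving enough colonies, and rerun the negative wells.

Screen more deeply too. Zero among n colonies only bounds the frequency below about 3/n, so your negatives could be editing at up to roughly 12%. You need about 300 colonies for a 95% chance of finding a 1% event.

The evidence for this approach is limited and comes from another species, which is why the pilot matters. It will not help where repair is limiting, and some guides may still fail. Those are the ones to redesign.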